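A comparator that is inactive in one setting may mimic the treatment in another. My reading offers MR1/6-FP, a protein preparation used as a blank in T cell assays. Coated on plastic it does nothing, yet with dendritic cells present, large doses can trigger an unexplained response. Against such a blank, the test preparation's response would look smaller.

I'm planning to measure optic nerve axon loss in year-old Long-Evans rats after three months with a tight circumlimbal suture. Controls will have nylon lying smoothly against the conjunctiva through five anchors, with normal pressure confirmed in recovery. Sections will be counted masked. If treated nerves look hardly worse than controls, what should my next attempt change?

I would be approving a control after minutes and relying on it for months. Any activity emerging in between would cancel part of the treatment effect. The recovery reading resembles the test on plastic, and I might blame a weak model when both groups had lost axons. Here the unexamined variable is time, so I need repeated measurements where the immunologist needs a titration.

A flat rat suture, even one admitting forceps, can produce persistent hypertension after three to five weeks. It apparently tightens, and finished eye growth is no protection. I'll therefore make control loops very loose, with space visible beneath the exposed thread after knotting. I'll measure pressure weekly until the endpoint, stipulate beforehand that 80% of readings stay under 20 mmHg, and report every exclusion.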